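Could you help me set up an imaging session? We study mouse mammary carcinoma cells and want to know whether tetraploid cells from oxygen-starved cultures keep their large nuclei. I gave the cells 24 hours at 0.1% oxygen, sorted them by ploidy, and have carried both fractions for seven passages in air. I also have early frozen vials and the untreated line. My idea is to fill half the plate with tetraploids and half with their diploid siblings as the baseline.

Build your baseline from the untreated line by sorting diploids and growing them to passage seven. Sorting does not erase hypoxic exposure, and your diploid siblings may since have developed large nuclei too. Against them, tetraploids that stayed large would seem to have shrunk.

Image all the fractions together, compute log2(area / median of the untreated diploids), and check each fraction's current ploidy by DNA cytometry. Support for this drift comes from a single human sarcoma line, so image your early vials as well to learn whether either mouse fraction moved.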